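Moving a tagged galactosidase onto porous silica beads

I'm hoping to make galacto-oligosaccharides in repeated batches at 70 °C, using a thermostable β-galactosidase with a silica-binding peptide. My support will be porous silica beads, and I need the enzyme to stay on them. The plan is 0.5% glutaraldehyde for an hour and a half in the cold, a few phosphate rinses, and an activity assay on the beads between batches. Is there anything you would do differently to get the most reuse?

I wouldn't commit to 0.5%. For a similarly tagged thermostable β-glucosidase on zeolite, that short, cold treatment leaves about half the enzyme removable by betaine, whereas 10% stops detectable elution. Phosphate rinses hide the difference because the peptide holds through them anyway.

Your support is different, and it isn't established whether weakly crosslinked enzyme leaches during hot reactions, so choose the dose in your own reaction.

1. Load four matched portions, using about 20 µg of enzyme per 5 mg of beads as a starting point. Wash with 50 mM phosphate at pH 6 and measure starting activity. Set up duplicates for step 4.
2. Resuspend in 100 µL of 0%, 0.5%, 3% or 10% glutaraldehyde. Those take 0, 2, 12 and 40 µL of 25% stock, with buffer making up the volume. Handle the stock in a hood.
3. Rotate for 1.5 hours at 4 °C, then wash three times with 500 µL of buffer.
4. Challenge the duplicates with three five-minute rounds of 100 µL of 1 M betaine, pH 6, at room temperature. Assay beads and eluates. Betaine releases the peptide, so the 0% beads should give up their enzyme. Provided they do, activity eluting from the others reveals insufficient crosslinking.
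5. Run the unchallenged portions through a few real lactose batches at 70 °C. After each, assay both the beads and the particle-free liquid against the starting activity. Use a colorimetric galactosidase substrate and matching blanks, so that sugar already made isn't mistaken for enzyme.
6. Compare the doses. Enzyme in the liquid points to too little crosslinking. Total activity, meaning beads plus liquid, that falls as the dose rises points to too much.

Make your working batch at whichever dose leaves the most activity on the beads after those cycles.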